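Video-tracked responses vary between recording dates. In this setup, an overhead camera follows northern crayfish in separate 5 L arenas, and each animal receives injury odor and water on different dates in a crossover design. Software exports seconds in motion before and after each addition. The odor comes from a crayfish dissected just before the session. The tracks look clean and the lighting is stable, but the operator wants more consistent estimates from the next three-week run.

One possible cause is the change of donor between sessions. Using each subject as its own control cannot correct for a stimulus that varies, and neither can adjusting the tracker.

To remove that variation and spare animals, supply the entire run from one frozen batch, which should remain usable for about a month. Obtain 100 mL of cut-site rinse from each of at least three freshly killed donors, covering both sexes. Filter, blend and dispense it into one vial per date, plus extras, and transfer these directly to −20°C.

Before recording, mix one part thawed rinse with nine parts water. Inject 10 mL per arena, within about 5 cm of the crayfish. Exposure is then 1 donor/L × 0.010 L ÷ 5 L, or 0.002 donors per liter. Finish within about 3.5 hours and never reuse a vial.

Not all groups find that cue survives freezing. To verify yours, include water arenas on every date, provide food odor before both recording periods, and plot proportional change in movement. Cue values drifting toward water values may indicate fading stock.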